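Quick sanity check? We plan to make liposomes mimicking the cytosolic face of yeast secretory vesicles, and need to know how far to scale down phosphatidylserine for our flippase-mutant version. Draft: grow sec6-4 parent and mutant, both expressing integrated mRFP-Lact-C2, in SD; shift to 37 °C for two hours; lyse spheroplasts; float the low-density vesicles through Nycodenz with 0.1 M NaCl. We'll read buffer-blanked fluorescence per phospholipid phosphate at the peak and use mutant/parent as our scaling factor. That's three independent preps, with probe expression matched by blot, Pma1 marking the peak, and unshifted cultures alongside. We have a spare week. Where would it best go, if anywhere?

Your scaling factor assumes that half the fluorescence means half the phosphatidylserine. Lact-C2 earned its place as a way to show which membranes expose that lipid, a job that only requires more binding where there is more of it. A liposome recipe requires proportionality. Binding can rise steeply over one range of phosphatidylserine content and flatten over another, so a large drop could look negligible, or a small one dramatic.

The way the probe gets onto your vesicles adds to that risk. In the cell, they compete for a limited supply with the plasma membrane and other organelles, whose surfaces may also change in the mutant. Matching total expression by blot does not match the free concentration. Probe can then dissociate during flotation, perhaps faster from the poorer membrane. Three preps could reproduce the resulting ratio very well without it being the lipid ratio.

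Proportionality also requires that no phosphatidylserine means no fluorescence, and nothing in the draft tests that. A buffer blank leaves in anything the vesicles contribute themselves, including probe held for other reasons. A background shared by both strains would pull your ratio toward one, and synthetic liposomes need not reproduce it.

Argument cannot tell us whether that background is large enough to matter. The experimental evidence is thin, but vesicles with no phosphatidylserine from SD-grown cells can give more than half the parental signal, for unknown reasons. If yours do, a modest drop could conceal an almost complete loss.

I would spend the week preparing vesicles from a sec6-4 cho1Δ strain, which cannot make the lipid, carrying the same probe. Run it beside each of your three preps in the same SD, giving every culture the ethanolamine it needs, for which about 1 mM works in practice. Then scale by (mutant − cho1Δ)/(parent − cho1Δ), using fluorescence per phosphate. Treat that factor as approximate, since it still assumes a linear response above the background.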